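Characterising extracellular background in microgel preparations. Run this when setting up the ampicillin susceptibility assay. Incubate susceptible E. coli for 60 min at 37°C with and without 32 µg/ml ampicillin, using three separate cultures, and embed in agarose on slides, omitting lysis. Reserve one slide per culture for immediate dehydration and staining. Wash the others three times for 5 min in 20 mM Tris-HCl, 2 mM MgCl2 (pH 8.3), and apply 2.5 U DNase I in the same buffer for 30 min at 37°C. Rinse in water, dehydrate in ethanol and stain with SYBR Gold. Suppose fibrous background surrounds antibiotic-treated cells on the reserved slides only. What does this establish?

My reserved slides skip the washes and warm incubation as well as the enzyme, so could buffer alone have removed the background? Small fragments could diffuse out, but DNA long enough to appear as fibres stays entangled in agarose through much harsher washing. Tris at pH 8.3 is mild, 37°C won't melt a set gel, and the water rinse won't extract long strands. Magnesium could support bacterial nucleases, but after three washes they are unlikely to rival 2.5 U of DNase I. A buffer-only slide would confirm this, though I wouldn't expect it to lose the fibres.

Could handling create the material instead? Warm agarose and ethanol may rupture some ampicillin-weakened cells, but untreated cells undergo the same steps without producing background. That affects when the DNA escaped, while leaving its dependence on ampicillin intact. SYBR Gold also stains RNA, but long fibres that disappear with DNase fit DNA much better.

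I would take this as good evidence that the background is extracellular DNA released from susceptible cells after ampicillin damages their walls, without a deliberate lysis step. It supports using that background as the assay readout, although it does not measure the fraction of cells killed.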